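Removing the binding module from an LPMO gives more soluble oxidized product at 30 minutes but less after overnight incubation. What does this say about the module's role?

It suggests that the module mainly keeps the enzyme alive by holding it near the substrate. A reduced LPMO that meets H2O2 while bound cleaves the polysaccharide, whereas an unbound one risks oxidizing its own active site. The truncated enzyme spends more time in solution, where it also generates more H2O2. Because peroxide usually limits the rate, it starts faster and dies sooner.

Two other effects could contribute. An anchored enzyme may leave a different share of its oxidized ends on the fibre, so more soluble product need not mean more cuts. Truncation can also reduce thermal stability. Free copper in the truncated preparation would give the same crossover, so first copper-load and desalt both proteins identically, and compare them at equal molarity.

I would then test the explanation in this order:

1. Run a time course from 10 minutes to 24 hours, using about 1 µM enzyme and 1 mM ascorbate. Early inactivation should make the truncated form plateau while the full-length enzyme carries on.
2. Split the stalled reaction and add reductant, fresh enzyme, both or neither. This is the quickest diagnostic, since a need for fresh enzyme indicates inactivation, while recovery with reductant alone indicates depletion.
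3. Compare substrate loadings of roughly 2, 10 and 40 g/L. If the module protects through binding, extra substrate should narrow or even reverse the overnight gap.
4. Measure total oxidation by heat-killing the whole suspension and digesting it with LPMO-free hydrolases. If the early advantage disappears, it reflected product release rather than faster catalysis.

If extra substrate does not help, preincubate both proteins overnight at the assay temperature without reductant and compare their remaining activity, which will expose ordinary instability.

For practical use, keep the module for long or dilute digests, while the truncated form may do as well or better at high solids. Report full progress curves, because either time point alone would give a misleading ranking.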